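When a signal falls short of prediction, is the sample at fault? Chemists firing aluminum at fluorinated liquids can predict product yield by scaling from a reference salt's exposed fluorine. Sound triflate salts give far less than predicted, probably through competing reactions or product loss. The shortfall reflects a rule stretched beyond the family that supplied it.

**Worked case.**

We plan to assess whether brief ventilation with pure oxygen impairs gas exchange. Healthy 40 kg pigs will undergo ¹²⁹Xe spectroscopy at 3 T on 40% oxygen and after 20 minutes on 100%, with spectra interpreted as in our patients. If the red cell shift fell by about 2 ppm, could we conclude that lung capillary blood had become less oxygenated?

The inference applies one population's rule to another, where an ordinary difference can pass for a defect. Patients stand in for the reference salt, and pigs for triflate. Since a lower shift means lower saturation in human blood, we would diagnose impairment in normal lungs.

The match is imperfect, because here even the sign changes, and a corrected yield factor has no useful counterpart. The pig shift falls as oxygenation rises, possibly owing to differences in hemoglobin. On limited evidence, a 2 ppm drop is just what healthy pigs show over this step, although arterial blood is saturated throughout.

The result would therefore not establish impairment. Confirm that the membrane peak remains near 197 ppm, measure arterial oxygen pressure before each scan, and judge the shift against a pig calibration. Provisionally, expect 208.8 ppm at 180 mmHg and 206.8 at 390.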